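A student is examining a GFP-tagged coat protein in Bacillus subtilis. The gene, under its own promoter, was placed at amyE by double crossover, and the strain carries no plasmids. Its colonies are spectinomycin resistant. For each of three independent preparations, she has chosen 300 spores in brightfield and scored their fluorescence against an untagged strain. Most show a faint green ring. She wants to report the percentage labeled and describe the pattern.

Question 1. When does a resistant strain give particular reason to expect many dark spores?

The concern arises when the fusion is carried on a replicating plasmid. More than 99% of viable spores may keep the marker while a substantial share show no fluorescence. Single-copy integration tends to give dimmer but more consistent labeling, although the evidence comes from exosporium proteins in one species.

Question 2. Does that concern require her to change this experiment?

It does not. Her fusion is already a single chromosomal copy, and there is no plasmid. She has also counted fluorescence directly. She needs neither a new strain nor a plasmid retention assay, and faint rings are reasonable for one gene copy.

Question 3. What should she report?

She should proceed with her counts as planned. For each preparation, she calculates p = fluorescent spores / 300 and the standard error sqrt(p(1 − p)/300). She presents all three values to show variation between preparations, then states separately what proportion of the labeled spores have rings.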